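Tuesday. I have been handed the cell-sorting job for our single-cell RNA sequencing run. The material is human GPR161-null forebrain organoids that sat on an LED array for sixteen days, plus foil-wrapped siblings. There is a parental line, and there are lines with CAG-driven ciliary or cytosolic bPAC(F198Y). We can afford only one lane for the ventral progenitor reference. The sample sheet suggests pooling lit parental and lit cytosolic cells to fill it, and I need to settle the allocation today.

I should ask first which cultures have been making extra cAMP. The lit cytosolic ones have, for sixteen days, and prolonged elevation can dorsalise this mutant whether it comes from cilia, cytosol or forskolin. Nobody has shown compartment specificity at our dose and duration. Pooling would probably dilute my ventral progenitors and mix treated cells into the reference. I will fill the lane with parental cells alone and list both lit bPAC lines as treated. There is little published on how large the shift is, so I will stain siblings for NKX2.1 before sorting.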